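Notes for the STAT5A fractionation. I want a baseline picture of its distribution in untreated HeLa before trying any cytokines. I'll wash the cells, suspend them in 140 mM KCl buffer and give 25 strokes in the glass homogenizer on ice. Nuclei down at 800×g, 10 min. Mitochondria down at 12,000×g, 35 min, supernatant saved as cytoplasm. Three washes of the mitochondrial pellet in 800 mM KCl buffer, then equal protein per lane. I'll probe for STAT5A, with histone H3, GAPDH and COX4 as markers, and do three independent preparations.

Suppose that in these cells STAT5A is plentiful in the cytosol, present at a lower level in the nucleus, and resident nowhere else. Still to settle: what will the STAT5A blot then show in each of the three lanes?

The step most likely to shift your picture is homogenization. In 140 mM KCl, HeLa cells do not swell, so 25 strokes may leave a fair number intact. These sediment at 800×g with the nuclei, and that unwashed pellet also traps cytosol. Both add STAT5A to the nuclear lane, while some soluble nuclear STAT5A will leak out. With a plentiful cytosolic pool, carryover could supply much of the nuclear band, although it should not make that band stronger than the cytoplasmic one. Check breakage with trypan blue and wash the nuclei gently.

Cytosolic STAT5A could also follow the crude mitochondrial pellet, and equal protein loading magnifies contamination in a small fraction. However, three washes should dilute trapped cytosol enormously, and 800 mM KCl strips electrostatically bound protein. That concentration is unlikely to salt out STAT5A, particularly once most soluble protein has been removed. A substantial band would require aggregation or trapping in vesicles, and little of either is expected in a fresh, cold preparation.

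I would expect a strong STAT5A band in the cytoplasm, a weaker but clear band in the nuclear lane, and nothing, or only a trace on long exposure, in the mitochondrial lane. COX4 should be enriched in that last lane, with little GAPDH or H3. Use GAPDH in the nuclear lane to judge how much of its STAT5A is carryover, and remember that equal protein lanes show relative enrichment rather than each compartment's share of the total.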